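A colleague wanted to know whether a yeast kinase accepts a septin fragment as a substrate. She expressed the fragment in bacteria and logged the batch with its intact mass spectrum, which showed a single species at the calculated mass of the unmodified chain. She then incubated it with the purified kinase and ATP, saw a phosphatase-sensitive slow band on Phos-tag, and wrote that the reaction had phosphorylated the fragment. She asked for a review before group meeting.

Her conclusion stands. An endpoint shift is ambiguous when a recombinant substrate brings phosphate with it from the expression host. Each phosphate would add about 80 Da, however, and the spectrum of this very batch showed only unmodified protein. She therefore already has a measurement of her starting material, and the slow band can be credited to the incubation.

The stock needs no phosphatase treatment or second purification. She should divide the slow band's intensity by the total of both bands and present that fraction as planned.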